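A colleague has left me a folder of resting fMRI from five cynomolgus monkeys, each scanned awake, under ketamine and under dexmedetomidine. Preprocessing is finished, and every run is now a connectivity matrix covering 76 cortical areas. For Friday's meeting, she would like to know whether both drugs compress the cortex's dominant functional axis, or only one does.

“Only one” is an answer the default embedding could give me even if both do. Normalized angle on the strongest tenth of each row can leave real contraction undetected with parcels this large.

So my effort goes into kernel and density, decided tonight before I see any contrasts. The headline analysis will use cosine on that strongest tenth. The full grid will cross both kernels with 10%, 50% and 90% density, meaning BrainSpace sparsity 0.9, 0.5 and 0.1. I expect little from alpha and will hold it at 0.5.

First I should count graph components, since sparse cosine can disconnect and blow up the range. Any failure means denser graphs for the whole folder. Then I can subtract the first gradient's minimum from its maximum and compare each drug with waking inside each grid cell. Second-gradient range and three-gradient dispersion may catch changes elsewhere.

Friday's slide will show every standardized effect. The evidence favouring cosine is slim, so if the signs disagree across the grid, I will tell her the question remains open.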